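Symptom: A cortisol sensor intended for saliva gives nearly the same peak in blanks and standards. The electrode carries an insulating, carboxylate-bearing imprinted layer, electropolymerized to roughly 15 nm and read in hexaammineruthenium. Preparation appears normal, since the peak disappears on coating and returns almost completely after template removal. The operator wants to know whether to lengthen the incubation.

Likely cause: The almost complete recovery is the warning. Bound cortisol can lower the current only if the emptied layer still limits the probe's reaction. Template removal opens pores and can take away about half the thickness, so hexaammineruthenium may barely be hindered. Longer incubation will not cure that, and ferrocenedimethanol can fail likewise.

Remedy: Change the probe first.

1. Make fresh imprinted and non-imprinted electrodes, and use 10 mM ferricyanide in pH 7.4 phosphate buffer. Accept its smaller signal.
2. Record peaks on the bare, coated, extracted (I₀) and cortisol-incubated (I) surfaces. Incubate without probe and keep rinses identical.
3. Confirm that I₀ lies well above the coated value but clearly under the bare one.
4. Compute S = (I₀ − I)/I₀, and keep conditions that give a large S with a clear lead over the control.

If the fault persists: Full recovery of ferricyanide too suggests damage, so extract more gently. If it remains fully blocked, compare all three probes at all four stages. Their ranking comes from a single polymer and template and may differ for yours.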